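A hurried observer might decide that inoculating camelina embryos with Agrobacterium has no bearing on how many shoots they grow. For intact embryos, that is true. Prick them with a needle first, however, and inoculation can raise the yield, for reasons unknown. A factor tried alone may reveal little about what it does in company.

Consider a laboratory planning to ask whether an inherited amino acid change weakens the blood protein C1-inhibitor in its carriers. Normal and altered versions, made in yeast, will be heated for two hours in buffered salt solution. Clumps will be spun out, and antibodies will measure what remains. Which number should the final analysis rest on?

Any number from this design describes the change in isolation, and no statistical treatment can recover an interaction with something that was never there. The amino acid change is like the inoculation, and the protein in salt solution like the unwounded embryo. The missing needle, by analogy only, is the throng of large molecules in living tissue. Without it, the laboratory could understate the damage and reassure carriers mistakenly.

An altered C1-inhibitor can indeed withstand heat normally in dilute solution, yet give way sooner than the normal protein amid Ficoll, a bulky sugar polymer. Crowding is the probable explanation, though the evidence extends to a single variant.

The analysis therefore needs both proteins heated with and without 30% Ficoll, at least in triplicate. For each, find the temperature at which half the signal is lost. Subtract the normal value from the altered one in each medium, then subtract the buffer gap from the Ficoll gap. Report all three with confidence intervals: a negative final figure means that Ficoll selectively disadvantages the variant.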